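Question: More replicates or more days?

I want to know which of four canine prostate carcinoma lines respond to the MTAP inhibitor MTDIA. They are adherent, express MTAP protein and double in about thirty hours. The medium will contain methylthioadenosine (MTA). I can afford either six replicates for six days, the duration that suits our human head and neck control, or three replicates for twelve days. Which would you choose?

Best answer: Most people would first ask whether the target has been deleted, but your lines make the protein.

I would look at where the six days came from. You would be judging unfamiliar cells by the pace of a known quick one. Anything that needs longer to get going then scores as a failure, and replication only makes that score more precise. Mouse marrow cultures have this problem: the customary one-week harvest catches dendritic cells from one kind of progenitor, but misses those from another, which peak after the second week, probably because they pass through extra stages.

Your dog lines could be the late crop, in which case you would discard sensitive lines while the control worked perfectly. That is only a suspicion for dogs. Human prostate lines, however, can ignore low doses for six days and reach nanomolar IC50s by twelve, possibly because extra MTAP protects them at first.

Take the twelve days. Run a broad series from 1 nM with 0, 10 and 20 µM MTA, renewing medium and compounds every other day. Count and replate every fourth day so that controls keep growing, and divide by the matching MTA-only counts, correcting for discarded cells. Continue if the IC50 is still falling, and call a line nonresponsive only if it stays flat to the end.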